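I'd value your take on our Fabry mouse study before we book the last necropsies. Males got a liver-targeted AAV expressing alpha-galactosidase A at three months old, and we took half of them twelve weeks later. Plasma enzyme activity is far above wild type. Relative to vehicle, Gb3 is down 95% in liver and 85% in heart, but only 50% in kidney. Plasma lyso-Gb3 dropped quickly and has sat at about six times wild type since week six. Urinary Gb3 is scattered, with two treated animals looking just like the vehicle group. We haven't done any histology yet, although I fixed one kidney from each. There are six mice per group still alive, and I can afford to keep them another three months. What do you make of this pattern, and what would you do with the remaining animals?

This looks like a working treatment with incomplete kidney correction. Circulating enzyme reaches liver and vascular endothelium readily, but podocytes and distal tubules poorly. Male mice also have substantial androgen-driven tubular Gb3. The lyso-Gb3 plateau fits residual storage, though it doesn't identify the source.

I'd keep the animals for the full three months, since that distinguishes slow clearance from a ceiling.

- Examine the fixed kidneys now. Paraffin processing extracts Gb3, so use frozen sections for immunostaining and osmicated resin sections for podocyte inclusions.
- Measure plasma activity and lyso-Gb3 monthly. If activity falls or lyso-Gb3 rises, test for antibodies against the enzyme.
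- Collect urine on two or three days per timepoint, extract it well mixed, and normalize to creatinine. Much of the Gb3 is in sediment, so sampling could explain your two outliers. Check whether their kidney Gb3 is also high.
- At necropsy, perfuse with saline, measure kidney enzyme activity and both lipids, and save heart and dorsal root ganglia.

Compare absolute kidney Gb3 across timepoints, because continued accumulation in controls can inflate percentage reductions. A further fall supports slow clearance, while a plateau with persistent inclusions argues for earlier treatment or adding substrate reduction. I'd only finish early for welfare reasons or a substantial loss of expression.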